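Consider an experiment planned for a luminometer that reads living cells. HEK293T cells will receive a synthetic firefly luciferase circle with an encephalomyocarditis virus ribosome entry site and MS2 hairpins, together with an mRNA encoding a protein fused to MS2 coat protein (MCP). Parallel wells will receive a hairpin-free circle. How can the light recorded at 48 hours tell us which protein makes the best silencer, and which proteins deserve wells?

Write the background-subtracted light as L = A × g × t. Here A is the output with the neutral fusion Flag-MCP, g is the candidate's general effect on the cells, and t is the fraction of output left by tethering.

Dividing by the matching Flag-MCP mean removes A. The hairpin circle then gives R₊ = g × t, and the hairpin-free circle gives R₀ = g. If the general effect is alike for both circles, t = R₊/R₀.

Nothing in this expression requires the protein to have its usual substrate, so t has to be measured. Reasoning from substrates would assign t = 1 to CNOT7 and DCP1A, as a circle has neither tail nor cap. Yet in cultured human cells, either leaves less than a tenth of the output of such a circle. Even catalytically inactive CNOT7 represses, so it cannot supply A.

Give wells to CNOT7, DCP1A, YTHDF2 and Flag fusions on both circles. If R₀ falls, lower the dose and check toxicity. Then choose the fusion with the smallest t and R₀ near one.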